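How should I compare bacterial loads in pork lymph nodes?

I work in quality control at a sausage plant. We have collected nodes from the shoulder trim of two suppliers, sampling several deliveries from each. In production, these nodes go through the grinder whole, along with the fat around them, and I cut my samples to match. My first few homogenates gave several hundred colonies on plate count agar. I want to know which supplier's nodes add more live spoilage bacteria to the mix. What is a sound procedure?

Most people would start by homogenizing each sample and running an aerobic plate count, and that is the right choice here.

Whole-node counts do cause trouble when someone wants to show that bacteria got inside the lymphoid tissue. Organisms on the capsule or in attached vessels grow just as well on agar, so that question requires locating them in sections. Your grinder takes the capsule, vessels, fat and interior together. Bacteria in any of them end up in the sausage, and all belong in your count.

1. Keep the samples chilled and process them after the same holding time, so that growth in storage does not favor one supplier.
2. Weigh each piece aseptically. Leave the fat on and do not sear or disinfect the surface, since that would remove bacteria that enter your product.
3. Add nine parts sterile peptone diluent to one part tissue and homogenize thoroughly. This is your first tenfold dilution.
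4. Make further tenfold dilutions and plate them in duplicate. Include a diluent blank to detect contamination.
5. Incubate under your plant's standard aerobic count conditions, and read the plates that fall within that method's countable range.
6. Calculate colony-forming units per gram as mean colonies × overall dilution factor ÷ milliliters plated. Multiply by the sample weight to get the load per piece.
7. Compare suppliers using log-transformed counts, and state how you handled values below the detection limit. Treat the delivery as the unit of replication, because pieces shipped together share a handling history.

If one supplier leaves more node tissue in its trim, allow for that when estimating the load per batch. Label the results as aerobic counts for nodes with surrounding fat, bearing in mind that they cover only organisms that grow under your conditions. Sectioning would add nothing to this decision.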